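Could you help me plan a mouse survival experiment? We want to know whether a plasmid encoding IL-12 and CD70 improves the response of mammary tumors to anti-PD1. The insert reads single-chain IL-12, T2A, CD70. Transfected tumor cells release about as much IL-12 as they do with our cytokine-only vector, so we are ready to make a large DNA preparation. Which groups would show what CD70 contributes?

Before ordering mice, establish that your cells display CD70. It is a type II protein, and such a ligand can all but vanish from the surface when it follows a secreted partner, even with a reassuring ELISA. You could wrongly conclude that CD70 contributes nothing. The precedent is only 4-1BBL with IL-12, so test your pair.

1. Build CD70–T2A–IL-12 as your default, tolerating the 2A tail on CD70. The ligand keeps its anchor, loses its stop codon and needs no signal peptide. IL-12 keeps only the p40 leader.
2. Compare both orders with a two-plasmid mixture, holding total DNA constant. After two days, measure surface CD70 by flow and IL-12 by ELISA. Advance only a design that delivers both.
3. Run a splenocyte co-culture, and blot for unseparated fusion protein if responses are poor. Severalfold lower IFNγ alone should not disqualify a well-expressed construct, since it may still work in animals.
4. Then compare empty vector, IL-12 alone, the validated construct and the plasmid mixture, each with and without anti-PD1.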